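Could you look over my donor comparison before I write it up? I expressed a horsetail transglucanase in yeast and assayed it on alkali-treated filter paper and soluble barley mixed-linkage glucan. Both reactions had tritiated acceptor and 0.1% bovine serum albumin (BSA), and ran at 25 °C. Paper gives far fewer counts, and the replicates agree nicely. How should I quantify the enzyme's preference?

Dividing one rate by the other is customary, but it could badly undersell cellulose. With so little BSA, enzyme probably adheres to paper and encounters few chains, an error that replicates share. Around 3% can greatly improve activity on paper with little change on soluble glucan.

First, run both donors with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, keeping to 20 µl per 20 mg of paper. Improvement restricted to paper implicates the surface, whereas improvement everywhere suggests stabilisation.

Next, measure retention, since this explanation is tentative and comes from a single enzyme. For every dose, hold enzyme on paper overnight, humid and without acceptor. Elute for six hours in buffer, assay on barley glucan, and divide by the activity of a matched sample that never met paper. Better recovery with more BSA supports adhesion.

Quote your ratio at the lowest dose that nearly maximises paper activity, provided the ratio has levelled off. State the dose, temperature and alkali treatment, and avoid claiming intrinsic specificity.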